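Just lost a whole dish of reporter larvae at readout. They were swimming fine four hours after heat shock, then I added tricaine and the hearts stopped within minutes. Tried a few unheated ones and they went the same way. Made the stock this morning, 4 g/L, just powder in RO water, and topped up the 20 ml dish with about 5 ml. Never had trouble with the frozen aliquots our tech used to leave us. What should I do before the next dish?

Remake the stock with buffer and use much less. Adding 5 ml to 20 ml gave about 800 mg/L, five times the usual anesthetic dose. Tricaine in RO water is also strongly acidic, around pH 3, and embryo medium has little buffering capacity. Together those almost certainly explain the deaths, including the unheated ones. Your tech's aliquots were probably already neutralized.

Dissolve 400 mg in about 95 ml of water, add roughly 2.1 ml of 1 M Tris at pH 9, adjust to pH 7 to 7.5 and make up to 100 ml. If you have no Tris, use about 800 mg of sodium bicarbonate and check the pH. Freeze labeled aliquots at -20 °C, protected from light.

Add 0.8 ml to a 20 ml dish for about 155 mg/L, swirl, and confirm that the dish is near pH 7. Try five spare larvae first, for as long as your imaging takes. They should stop responding to touch within a few minutes, keep a steady heartbeat and swim again in fresh medium. Then check a few heated ones before committing the rest.

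If hearts slow markedly, move the larvae straight into fresh medium and drop to 100 mg/L. Should that still harm them at neutral pH, recheck the weighing and try another bottle of powder.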